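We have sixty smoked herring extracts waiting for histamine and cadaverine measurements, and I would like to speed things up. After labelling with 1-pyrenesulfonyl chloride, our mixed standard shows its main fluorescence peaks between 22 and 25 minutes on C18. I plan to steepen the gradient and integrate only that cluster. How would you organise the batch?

Histamine carrying two of these labels can give three excimer peaks of equal mass, whereas cadaverine gives one. Two may lie well before your cluster, so your shortcut would discard them.

Begin with a dilution series of labelled histamine alone and a reagent blank, since the pattern has had little independent checking. Locate every concentration-dependent excimer peak throughout the run, then use their combined area for calibration and herring alike. Steepen the gradient only while cadaverine and the histamine peak trailing it keep a resolution of 1.5 or more, otherwise cadaverine can read high.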